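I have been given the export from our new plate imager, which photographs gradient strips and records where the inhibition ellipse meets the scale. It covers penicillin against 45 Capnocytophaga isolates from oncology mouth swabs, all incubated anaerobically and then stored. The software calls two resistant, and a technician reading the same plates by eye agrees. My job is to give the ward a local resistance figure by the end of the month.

Camera and technician are reading the same strips, and strips can understate penicillin MICs in anaerobically grown Capnocytophaga. Their agreement therefore cannot clear the 43 susceptible calls. I need those isolates retested by agar dilution, together with the other two, using an identical breakpoint. That rate is what I will report. Roughly half the resistance could be hidden, but the evidence is too slight to justify multiplying my count. Any interim figure must warn the ward that susceptibility is unconfirmed and resistance may be substantially more common.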